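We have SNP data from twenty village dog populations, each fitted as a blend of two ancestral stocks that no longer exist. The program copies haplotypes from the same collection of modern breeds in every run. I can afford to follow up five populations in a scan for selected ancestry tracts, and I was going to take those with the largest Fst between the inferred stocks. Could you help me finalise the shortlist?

Build your shortlist around Rst, which captures how differently the breeds relate to the two stocks. With F as Fst between a reconstructed stock (a or b) and breed p, average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across breeds, and favour higher values. Even very distant stocks blur together when every breed is equally close to both, so your original ranking may barely track accuracy. Rst is only a rough, lightly tested guide, so check your finalists by simulating admixture with the true sources excluded from the donors.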